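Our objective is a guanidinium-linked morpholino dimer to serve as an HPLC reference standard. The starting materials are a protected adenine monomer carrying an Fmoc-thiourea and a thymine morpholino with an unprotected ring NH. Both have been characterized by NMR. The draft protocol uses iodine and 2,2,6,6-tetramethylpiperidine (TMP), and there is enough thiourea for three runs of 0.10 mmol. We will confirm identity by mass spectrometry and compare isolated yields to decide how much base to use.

All three runs will use N-ethylmorpholine in place of TMP. Varying TMP would only vary a competing nucleophile: its methyl groups do not stop it from taking carbodiimide away from the morpholino NH and forming the principal byproducts. The tertiary base forms no lasting adduct, and using plenty improves yield while preserving Fmoc.

We will combine amine (0.11 mmol) and iodine (0.12 mmol) in dry dichloromethane, add 0.5, 1 or 2 mmol of N-ethylmorpholine, and finish with the thiourea. We will select the amount beyond which the yield of mass-confirmed dimer stops rising.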